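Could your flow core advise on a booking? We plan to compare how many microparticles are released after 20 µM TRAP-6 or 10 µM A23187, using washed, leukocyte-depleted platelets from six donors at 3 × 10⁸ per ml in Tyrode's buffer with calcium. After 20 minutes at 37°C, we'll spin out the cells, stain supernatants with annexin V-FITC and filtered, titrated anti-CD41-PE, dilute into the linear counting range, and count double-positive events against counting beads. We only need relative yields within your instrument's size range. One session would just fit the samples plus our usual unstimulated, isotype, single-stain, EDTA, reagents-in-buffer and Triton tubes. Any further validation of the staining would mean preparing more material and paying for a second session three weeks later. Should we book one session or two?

Your count will include anything that carries both FITC and PE through the laser, so I am wondering what could do that besides a platelet microparticle. Antibody aggregates or calcium phosphate precipitates could, but you filter and titrate the antibody, the reagents-in-buffer tube shows that background, and Triton distinguishes membrane vesicles from detergent-resistant particles. Spillover and nonspecific binding are covered by the single stains, isotype and EDTA. Several small particles passing together could register as one double positive, particularly in the richer sample, but diluting into the linear range deals with that.

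Could an agonist create the signal itself? A23187 is fluorescent, but it is excited mainly in the ultraviolet and is a poor candidate for mimicking both labels under blue excitation. Leftover activated platelets would carry both and dissolve in Triton. However, you are spinning them out, and ordinary scatter gating should exclude most stragglers. Vesicles shed during washing will appear in the unstimulated tube, while washing, leukocyte depletion and CD41 leave little room for other cellular sources.

Then there is what you might miss. Annexin needs calcium, which your buffer supplies. Very small or phosphatidylserine-negative vesicles will go uncounted, and their share could differ between agonists. That would matter for a claim about total release, but you want relative yields of double-positive events within our size range. A much larger yield with ionophore would also be expected biologically and would not itself cast doubt on the staining.

I cannot find an unresolved staining question that a second preparation would be likely to settle, so I am confident your existing controls are sufficient. Book one session and run it as planned.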